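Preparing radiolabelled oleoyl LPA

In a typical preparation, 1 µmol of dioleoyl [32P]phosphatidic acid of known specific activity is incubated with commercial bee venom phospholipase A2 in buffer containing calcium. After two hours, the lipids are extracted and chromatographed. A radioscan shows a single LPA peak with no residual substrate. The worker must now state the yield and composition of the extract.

A radioscan detects only lipids that retain their phosphate. The commercial enzyme can convert part of the LPA to monoolein, which remains unseen in the extract while its former label passes into the aqueous layer. Equating substrate consumed with LPA formed then overstates yield and purity. A contaminating phosphatase is the inferred cause, but the evidence is qualitative and each lot needs checking.

Count the input and both layers from a digest and an enzyme-free incubation. Resolve aqueous phosphate from unextracted LPA by chromatography. The dephosphorylated fraction is

f = (phosphate counts with enzyme − phosphate counts without enzyme) / input counts.

Provided all the substrate passed through LPA, each micromole yields 1 − f of LPA, f of monoolein and one of oleic acid, before handling losses.

Neutral lipids crowd the front in phospholipid solvents, so develop a second plate in hexane/diethyl ether/acetic acid (60:40:1) with monoglyceride, diglyceride and fatty acid markers. Visualise it with primuline. Diglyceride suggests that PA is also losing phosphate. Where composition matters, purify the LPA by preparative TLC, recheck by staining and assay its phosphate.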